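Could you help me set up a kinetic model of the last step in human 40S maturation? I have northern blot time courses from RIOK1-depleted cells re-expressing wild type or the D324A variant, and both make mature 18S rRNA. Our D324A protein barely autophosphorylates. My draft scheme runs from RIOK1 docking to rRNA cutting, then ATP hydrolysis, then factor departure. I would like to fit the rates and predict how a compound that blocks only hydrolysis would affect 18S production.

Most people would start by fixing the mutant's hydrolysis rate at zero and fitting the rest. That builds in the prediction that your compound spares rRNA cutting. Yet D324A on matured subunits appears to hold ADP and a phospho-aspartate, so it may split one ATP and then stick. That assignment rests on cryo-EM density and supplies no rate. Settle the order of events before fitting.

1. Review the evidence for inactivity. Your autophosphorylation assay cannot exclude one turnover, and a free-phosphate assay would also miss retained products.

2. Collect uncut precursors by depleting RPS26, since particles purified through D324A may be largely mature already. Test adding RPS26 back, because ATP alone stimulates cutting only partly.

3. Incubate particles and each RIOK1 variant for an hour with buffer, 1 mM ATP or 1 mM AMP-PNP. Shorten the RNAs by oligonucleotide-directed RNase H digestion, resolve them on a denaturing gel and compare mature/(mature + precursor) with the buffer value.

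4. Let the analogue guide your scheme. If AMP-PNP stimulates cutting, include a route that needs binding alone. If it fails, keep both orders of events, because it may mimic ATP poorly.

5. Find out what particle-bound D324A holds. Run a single-turnover time course with alpha-labelled ATP, denaturing each sample so that bound ADP counts. If you obtain a structure, compare the fit of ATP with that of ADP plus phospho-aspartate.

6. Follow departure separately, as particle-bound RIOK1 divided by a core ribosomal protein. Accumulation on mature subunits points to defective release.

Then give binding, ATP splitting and product release separate rate constants, leaving the mutant's splitting rate free. Base your compound prediction on the AMP-PNP data, because D324A may represent a block at a later step. For now, your blots show that the mutant supports cutting and that repeated turnover appears unnecessary.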